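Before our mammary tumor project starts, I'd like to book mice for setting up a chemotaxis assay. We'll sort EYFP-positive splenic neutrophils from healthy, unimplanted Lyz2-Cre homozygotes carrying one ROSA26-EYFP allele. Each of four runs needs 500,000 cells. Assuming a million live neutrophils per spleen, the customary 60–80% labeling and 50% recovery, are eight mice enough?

You're borrowing an efficiency, which fails when the cells you want are reached less often than those behind the estimate. Electroporating the adult mouse brain's ventricle, for instance, labels cells yet misses nearly all sphere-forming stem cells, probably because of the delivery route.

Lyz2-Cre can disappoint inside mammary tumors, marking only about a fifth of neutrophils even in homozygotes. That drop is unexplained and varies among labs, so tumor harvests need their own measurement.

But you're using healthy spleen, exactly where the customary range applies. Each mouse should yield 1,000,000 × 0.6–0.8 × 0.5, or 300,000–400,000 cells. Two cover a run, so book your eight.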